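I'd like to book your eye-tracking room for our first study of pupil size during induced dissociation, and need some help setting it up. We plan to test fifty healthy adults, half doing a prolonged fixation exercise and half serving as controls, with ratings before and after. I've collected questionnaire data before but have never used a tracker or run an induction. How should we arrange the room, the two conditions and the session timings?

Plan on 45-minute slots, and send your dates so we can arrange tracker training and five pilots.

1. Use a chinrest about 60 cm from the screen, with no daylight and constant, moderate lighting.
2. Randomise to ten minutes of dot fixation or the same display with gentle gaze shifts and brief conversational breaks. Allow normal blinking. Keep controls engaged, since passive viewing, even of a nature video, can induce detachment. If their detachment ratings rise in piloting, try factual reading at matched brightness.
3. Allow ten minutes for consent and state ratings, five for calibration and light adaptation, and two for baseline recording.
4. After the exercise, record for one minute, repeat the ratings immediately, then debrief and check recovery.

Compare pupils during identical central fixation before and after, because gaze angle distorts measured size. Rate sleepiness too, since it shrinks pupils. Ethics approval should cover screening and stopping rules, and 25 per group will reliably detect only large effects (d around 0.8).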